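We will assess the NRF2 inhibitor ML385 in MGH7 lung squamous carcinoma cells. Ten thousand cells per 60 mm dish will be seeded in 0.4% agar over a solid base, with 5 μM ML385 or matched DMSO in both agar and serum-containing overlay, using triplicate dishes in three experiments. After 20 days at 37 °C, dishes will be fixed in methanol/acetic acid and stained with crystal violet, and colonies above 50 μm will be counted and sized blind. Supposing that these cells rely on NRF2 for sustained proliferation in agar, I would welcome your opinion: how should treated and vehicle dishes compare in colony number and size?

My first thought is whether ML385 could simply kill the cells at plating, since that would also reduce colonies. To dominate the result, it would need to kill a large share of them outright. But 5 μM is an ordinary working concentration, only a few times its low-micromolar potency against NRF2, and I would expect gradual loss of antioxidant and metabolic support at that dose. Early killing alone would leave fewer colonies of normal size, whereas restrained proliferation would shrink the survivors too, so your size measurements help separate the two.

Next I wonder whether the cells will see enough drug. ML385 is hydrophobic, so serum and plastic will take up some, and a drug-free base would dilute it by perhaps a third to a half. Warm agar is unlikely to destroy it during brief mixing, and the gel is almost entirely water, so the compound can diffuse through within about a day. Dosing both agar and overlay, and including drug in any feeds, should keep these losses to a modest weakening of the effect. DMSO and the warmth of the agar act on both arms alike.

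Then I consider the staining. Methanol and acetic acid can shrink colonies somewhat, and crystal violet colours the agar as well as the cells. Either could move borderline colonies below the cutoff, but neither should create a difference between arms. A 50 μm colony holds roughly a few dozen cells, or about five doublings, so slowed clones will drop out of the count even while alive.

I therefore expect ML385 dishes to have clearly fewer colonies above 50 μm than vehicle dishes, with the remaining colonies smaller. The size difference will be somewhat understated because the smallest clones are excluded. The design should show the dependence you suppose, although knockdown or rescue would be needed to establish NRF2 specificity independently.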